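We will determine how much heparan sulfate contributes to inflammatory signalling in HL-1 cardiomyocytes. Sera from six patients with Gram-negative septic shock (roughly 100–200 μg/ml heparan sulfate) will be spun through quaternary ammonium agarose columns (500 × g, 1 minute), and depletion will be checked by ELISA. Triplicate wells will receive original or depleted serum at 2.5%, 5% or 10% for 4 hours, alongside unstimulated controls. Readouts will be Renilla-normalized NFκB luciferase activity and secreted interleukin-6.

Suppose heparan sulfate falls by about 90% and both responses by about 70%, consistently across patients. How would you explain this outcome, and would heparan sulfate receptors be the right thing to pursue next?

The interpretation depends on what else the column removes. Quaternary ammonium agarose is a strong anion exchanger, so it captures heparan sulfate by charge, with no specific recognition. Serum from Gram-negative septic shock is likely to contain lipopolysaccharide, whose phosphorylated lipid A and core also bind such resins, along with bacterial vesicles, cell-free nucleic acids and acidic proteins. The ELISA confirms loss of heparan sulfate but says nothing about these.

To change the conclusion, the co-depleted material would have to account for much of the 70% fall, which is entirely plausible. Endotoxin can activate TLR4 and NFκB at nanogram per millilitre levels or below, and serum supplies the accessory proteins that sensitize this response. Heparan sulfate, at about 2.5–20 μg/ml in the wells, could contribute, but its greater mass does not imply greater activity. Consistency across patients and readouts cannot separate the explanations, because every sample receives the same charge-based depletion and interleukin-6 lies downstream of NFκB.

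The outcome therefore shows that the column removes inflammatory activity, probably a mixture including endotoxin, and the 70% cannot be assigned to heparan sulfate. Pursuing its receptors would be premature, particularly as TLR4 blockade would inhibit both candidates. The next steps are to measure endotoxin before and after the column, restore endotoxin-free heparan sulfate to depleted serum at its original concentration, and separately treat original serum with endotoxin-free heparinases or polymyxin B, including an uncharged agarose control. Receptor work becomes justified if selective digestion lowers the response and clean add-back restores it.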